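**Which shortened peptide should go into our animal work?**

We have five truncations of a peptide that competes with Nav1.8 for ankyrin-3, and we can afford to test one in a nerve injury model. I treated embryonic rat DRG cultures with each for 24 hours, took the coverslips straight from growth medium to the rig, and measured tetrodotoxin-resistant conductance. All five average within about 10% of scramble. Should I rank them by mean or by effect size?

**Best answer**

Neither ranking will help yet, because your neurons were resting. Breaking this interaction lowers conductance after sensitization or injury, so in quiet cultures your best candidate will resemble your worst. You would probably be choosing on noise.

Rerun the panel with scramble and the full-length parent alongside. Keep the 24-hour treatment, but finish with 30 minutes in 250 µM 8-Br-cAMP at 37°C, timed so each coverslip goes directly to the rig. Leave some scramble coverslips unstimulated. Total sodium conductance, measured without tetrodotoxin, should roughly double with stimulation. If it doesn't rise, fix that before discarding any candidate.

Then rank by reduction in tetrodotoxin-resistant conductance against stimulated scramble, using confidence intervals adjusted for culture. A good peptide might remove around a third. Budget at least 16 × (SD/difference)² cells per group, and more for five comparisons. Close candidates may remain tied.

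The evidence for this behavior is narrow, so check your winner in neurons from the injured and opposite sides of your model. Only the injured side should respond.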